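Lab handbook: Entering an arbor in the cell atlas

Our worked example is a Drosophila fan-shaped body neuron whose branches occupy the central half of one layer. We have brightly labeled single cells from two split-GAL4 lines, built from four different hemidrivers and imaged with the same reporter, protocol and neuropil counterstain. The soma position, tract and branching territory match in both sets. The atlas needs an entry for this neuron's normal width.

The usual approach is to average the well-labeled cells, and its flaw is that cells from one line share any effect of that driver. A line can apparently stunt the arbors it labels, so repetition alone cannot establish normal width. Limited evidence supports this, and its frequency is unknown. Here, however, two lines with no hemidriver in common give the same shape, so average as usual.

1. Match the cells by soma, tract and other arbors. This keeps their identity separate from the width you are measuring.
2. Divide each arbor's width by the layer's width, locating the edges against the counterstain. The ratio allows for differences in brain size.
3. Pool the cells and record the mean and spread. Independent drivers agree, so no correction or further cross is needed.
4. Enter central, half-layer coverage as normal, listing both lines and the cell count for each. Readers can then see that the shape has been confirmed independently.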